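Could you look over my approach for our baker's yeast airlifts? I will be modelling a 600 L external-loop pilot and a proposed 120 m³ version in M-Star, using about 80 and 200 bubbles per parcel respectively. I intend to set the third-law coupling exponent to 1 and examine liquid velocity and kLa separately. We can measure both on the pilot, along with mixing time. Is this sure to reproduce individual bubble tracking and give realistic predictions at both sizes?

Treating a good pilot match as a guarantee would miss two things: an exponent of 1 can be unstable at industrial scale, and individual tracking is not necessarily closer to reality.

Your starting point is right, though. A parcel of N bubbles exerts N^n times one bubble's force, so at the default n = 0.5, your 80 would push like nine. Even parcels of 50 lose about half the velocity in a pilot airlift, with little change in kLa. I would proceed as follows.

1. Build a reference with N = 1. If the pilot is too expensive to run that way, scale it down and use the same geometry for the parcel comparison.

2. Confirm the exponent in your setup, then run the parcels at 0.5 and at 1, changing nothing else. A clear rise in time-averaged velocity shows that the exponent was restricting circulation.

3. Compare velocity and kLa with the reference, one at a time. At pilot scale, n = 1 restores mean velocity almost exactly. Expect kLa to be a few percent low with around 50 bubbles per parcel and over a tenth low with around 300, so reduce N if the shortfall matters.

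4. Try n = 1 in the large vessel, with parcels as small as you can afford. Watch for an unstable surface or implausibly fast mixing.

5. If it is unstable, use n = 0.9. This gives higher velocities than the default, but don't report it as full recovery. Your 200 bubbles would push like about 118.

6. Compare the settings with your measured velocity, kLa and mixing time. Reduced coupling may partly mimic real swarm effects, and in an industrial bubble column the default can give a more realistic mixing time than n = 1.

Use 1, or the nearest stable value, to approximate individual tracking. For predicting real operation, choose the setting that your measurements support, and repeat that comparison when the large vessel is commissioned.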